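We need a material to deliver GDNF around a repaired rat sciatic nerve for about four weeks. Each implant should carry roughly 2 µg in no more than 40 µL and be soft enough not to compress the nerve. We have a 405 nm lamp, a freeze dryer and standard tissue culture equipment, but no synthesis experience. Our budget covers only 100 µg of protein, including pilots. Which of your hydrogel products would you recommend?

I don't sell products, but I would buy a thiolated hyaluronan hydrogel kit containing heparin, such as HyStem-HP. It is soft, needs no synthesis, and binds GDNF through heparin to slow release. It also sets without radicals, which can damage dilute protein. Four weeks of delivery will need confirming.

1. Allocate 15 µg to pilots, 65 µg to implants and 20 µg to reserve, giving about 25 implants after pipetting losses.
2. Mix 2 µL of 1 mg/mL GDNF into 38 µL of gel components, adding crosslinker last. Practise without GDNF to learn the setting time.
3. Follow three gels for 28 days at 37 °C in 1 mL PBS with 1% BSA, using low-bind tubes. Measure by ELISA and check late samples on dorsal root ganglion cultures.
4. Measure swelling on blanks, then place the gel beside the repair or as an open cuff so it cannot constrict. Include a gel-only group.

If release is too fast, commercially made GDNF-loaded PLGA microspheres in fibrin last longer, though encapsulation could consume much of your protein. Fibrin sealant alone is easiest surgically, but usually releases over days. GelMA with LAP suits your lamp if you need a moulded wrap. Cure and wash it first, then soak the GDNF in and check release, which may be brief without heparin or another anionic component. At your 50 µg/mL, photocuring could damage or tether most of the dose, a loss that pilots with concentrated model protein would hide.

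Resist raising the dose, because excess local GDNF can trap regenerating axons at the depot.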